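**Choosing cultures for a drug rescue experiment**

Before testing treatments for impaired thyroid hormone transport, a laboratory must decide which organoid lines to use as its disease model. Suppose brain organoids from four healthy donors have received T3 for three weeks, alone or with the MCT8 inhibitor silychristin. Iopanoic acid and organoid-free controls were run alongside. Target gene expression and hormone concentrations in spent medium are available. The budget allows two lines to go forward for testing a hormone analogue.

A rescue experiment is interpretable only if transport was inhibited to begin with. Choosing the lines with the lowest target gene expression does not ensure this. Under prolonged T3 exposure, silychristin can increase HR, KLF9 and DIO3 expression, just as deiodinase inhibition can.

Qualify each line by its hormone consumption. Using medium sampled at a constant interval of 48–72 hours after complete replacement, calculate depletion as 1 − (T3 with organoids / T3 without organoids). Retain lines in which silychristin reproducibly reduces depletion without reducing size or increasing apoptosis. A drop of about half is plausible, but each line needs its own pilot cutoff.

Among these, prefer two whose metabolite share, 3,3′-T2 / (3,3′-T2 + 3′-T1), holds steady with silychristin and rises sharply with iopanoic acid. This favours transport as the affected step.

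The same reasoning limits the definition of rescue. Higher expression cannot by itself demonstrate benefit when the blocker already raises it. Evidence for these patterns is confined to high-dose conditions, so repeat the controls before moving to lower doses, T4, genetic MCT8 loss or barrier models.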